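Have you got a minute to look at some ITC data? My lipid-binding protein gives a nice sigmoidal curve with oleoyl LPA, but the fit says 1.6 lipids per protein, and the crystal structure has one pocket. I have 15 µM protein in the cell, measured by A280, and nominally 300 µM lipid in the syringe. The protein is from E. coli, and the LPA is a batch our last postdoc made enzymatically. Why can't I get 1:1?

Most likely your syringe holds less LPA than you think. The fit takes the nominal concentration on trust, so a true value of about 190 µM would turn 1:1 binding into 1.6. That is quite plausible for a homemade batch, where salt, water and leftover lipid add to the weight, and some LPA is lost on tubes or never dissolves.

Run a total phosphate assay on the actual syringe solution, and check the batch by TLC or LC-MS, because leftover PA or LPC would count as phosphate too. Look up how it was made as well. Bee venom PLA2 can carry phosphatase activity that turns some LPA into monoolein, so a concentration based on the starting PA could be too high even after complete digestion. LPA also has 1-acyl and 2-acyl isomers that interconvert, settling at about 9:1, so if it was made as 2-acyl and your protein is selective, only part may be binding. The quickest overall test is to titrate the same protein with fresh commercial 1-oleoyl LPA. If n drops to about 1, it was the batch.

Next, you could have more protein than you think, although it would need to be 24 µM. Check the dilution factor and the extinction coefficient for your exact construct, particularly if it has no tryptophan. Misfolded protein or E. coli lipid in the pocket would push n below 1, so neither explains this.

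If both concentrations hold up, consider micelles. Depending on salt, 300 µM oleoyl LPA can be above its CMC, and demicellisation heat can distort the curve. Titrate lipid into buffer and subtract that run. If those heats are large or change across injections, try 5 µM protein with 75 to 100 µM lipid, signal permitting. Only then would I look for a second site, using native MS.

For the next run, dissolve the LPA in the protein's dialysis buffer, without calcium or magnesium, and warm and sonicate it briefly. Your existing data may only need refitting with the measured concentration. Don't simply fix n at 1 with the nominal values, since a syringe error also skews Kd and enthalpy.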